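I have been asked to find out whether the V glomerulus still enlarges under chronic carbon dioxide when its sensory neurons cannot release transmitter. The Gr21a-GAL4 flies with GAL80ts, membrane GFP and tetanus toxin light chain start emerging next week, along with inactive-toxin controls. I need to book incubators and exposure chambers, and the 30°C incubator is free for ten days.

That slot is tempting, but so much toxin in young adults could injure the axons and hide any growth. Inactive controls would not separate that from silencing. I want the lowest effective dose, so I will keep the flies at 17°C until about eight days after eclosion, then give four days at 27.5°C with carbon dioxide or air. Support for these settings is limited to one neuron class. Before trusting volumes, I will check blind for beaded, fragmented or missing axons and confirm that projection neurons no longer respond.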